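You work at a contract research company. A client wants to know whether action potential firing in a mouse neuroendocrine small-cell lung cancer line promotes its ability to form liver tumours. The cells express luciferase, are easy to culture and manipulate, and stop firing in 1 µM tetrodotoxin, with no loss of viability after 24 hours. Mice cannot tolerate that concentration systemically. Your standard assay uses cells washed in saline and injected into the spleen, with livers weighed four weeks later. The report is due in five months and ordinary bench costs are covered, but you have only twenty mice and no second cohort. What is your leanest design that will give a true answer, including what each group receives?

Start by asking when the cells need to be silent. The tempting design is to treat them with tetrodotoxin for a day, wash them and inject them, which spares the mice the toxin. However, tetrodotoxin binds reversibly, so firing should return soon after washing, leaving nearly four weeks of normal activity. A day of silence might leave a lasting change, but nothing we know here guarantees it. If the livers weighed the same, we could not tell whether firing was irrelevant or had simply resumed, and our mice would be gone.

The silencing therefore needs to travel with the cells. They are easy to manipulate, so we can express Kir2.1, a potassium channel that holds the membrane below firing threshold. A non-conducting mutant controls for transduction and the burden of extra protein. Using pooled cells avoids mistaking one clone's quirks for an effect. Two months for preparation and one for tumour growth fit the deadline.

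Could the channel itself mislead us? It lowers resting voltage as well as stopping spikes, so the report must describe the intervention as electrical silencing. It could also harm the cells, and their tolerance of tetrodotoxin does not settle that, so viability matters at injection. Cells that lose expression might outgrow the rest, but that would tend to shrink a real effect rather than invent one. Finally, liver burden varies widely between mice, so extra groups would cost more precision than we can spare.

Randomise ten mice to pooled cells stably expressing Kir2.1 and ten to cells expressing non-conducting Kir2.1. Inject equal numbers of saline-washed cells into the spleen and weigh livers at four weeks, using no tetrodotoxin. Before injecting, confirm that only the control cells fire and that viability is comparable. I am fairly confident this will reveal a large effect of silencing, though it could miss a modest one.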